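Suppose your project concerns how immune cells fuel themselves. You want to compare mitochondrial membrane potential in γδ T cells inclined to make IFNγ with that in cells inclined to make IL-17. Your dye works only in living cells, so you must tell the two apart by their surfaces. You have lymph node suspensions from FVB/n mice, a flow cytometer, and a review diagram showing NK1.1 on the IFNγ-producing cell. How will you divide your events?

Divide them by CD27, using a fluorescence-minus-one control, and call the positive side IFNγ-biased whether or not it carries NK1.1. That diagram holds for C57BL/6J mice. In your FVB/n animals, NK1.1 changes sides and is higher on the CD27⁻ cells that lean toward IL-17. Follow the picture, and you could assign one subset's metabolism to the other, with perfectly convincing staining.

Our knowledge here covers few strains, and CD27 only enriches. So stimulate some spare cells, stain for both cytokines, and see whether your labels hold.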